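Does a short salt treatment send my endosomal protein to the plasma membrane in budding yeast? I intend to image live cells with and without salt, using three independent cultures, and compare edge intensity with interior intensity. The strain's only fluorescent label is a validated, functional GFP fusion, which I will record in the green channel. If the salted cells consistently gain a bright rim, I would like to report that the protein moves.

A rim in yeast reminds me of the ring that many mTagBFP2 organelle fusions can show in some experiments and not in others, which can pass for movement to the surface. That concern needs a blue tag or blue-channel imaging, and I have neither. Whether the tag or blue background causes that ring, it cannot account for a change in my GFP images. I'll run the ordinary comparison with identical exposure settings, and if salt reproducibly raises the edge signal, I'll report relocalization.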